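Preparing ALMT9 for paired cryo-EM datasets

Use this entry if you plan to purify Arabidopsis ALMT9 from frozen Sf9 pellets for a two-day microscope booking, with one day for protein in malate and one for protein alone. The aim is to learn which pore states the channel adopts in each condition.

1. Solubilize in 2% dodecyl maltoside, avoiding stocks premixed with cholesteryl hemisuccinate (CHS). This choice matters most. CHS puts its succinate on malate sites at the entry (R143, R200) and exit (W120, Y208, R226), and such preparations give the same two lipid-plugged classes with or without malate.
2. Exchange into 0.005% lauryl maltose neopentyl glycol, again without CHS, because 10 mM malate does not clear it from those sites.
3. Finish half the protein in 10 mM malate and half without. Any claim that malate produces a state needs this control.
4. Process both halves equally, using symmetry expansion and several rounds of classification without alignment. Judge classes by density in the pore and lateral fenestrations, as backbone comparisons can miss the difference.
5. Collect enough for minority states, since more than two thirds of particles stay plugged. In malate, expect two unplugged classes, one narrow and one wide with three malates. Resolution and classification depth may contribute to their recovery.
6. Report these classes as "unplugged". Simulated anion passage requires voltage and further arginine movements, so keep "conducting" out of the figure legends.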